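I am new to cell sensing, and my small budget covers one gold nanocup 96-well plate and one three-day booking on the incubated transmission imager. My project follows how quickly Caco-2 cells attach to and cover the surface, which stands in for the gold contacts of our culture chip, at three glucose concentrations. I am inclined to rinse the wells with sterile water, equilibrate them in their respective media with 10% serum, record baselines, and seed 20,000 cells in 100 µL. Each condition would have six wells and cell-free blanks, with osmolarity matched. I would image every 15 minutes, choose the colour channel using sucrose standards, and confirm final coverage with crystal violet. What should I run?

With only one plate, I need to be sure that a change in transmitted colour means cells on gold. Glucose raises the refractive index, as does whatever balances the osmolarity, but those offsets are steady and each medium has its own baseline and blanks. Serum coats the gold, so I will really be measuring attachment to adsorbed protein. That is also what cells will meet on the chip, and equilibration should absorb most of the drift. The sucrose rinses away, and crystal violet arrives too late to disturb the recordings.

The medium itself is less innocent, because standard formulations contain phenol red, and my light passes through about three millimetres of it. The dye absorbs strongly near 560 nm, probably close to where I will read the nanocup resonance, and that absorption falls as the medium acidifies. Caco-2 cells will release acid over three days, quite possibly at different rates in different glucose concentrations. I could therefore get smooth, reproducible curves that look like glucose-dependent coverage but partly report metabolism. Cell-free blanks would not acidify, sucrose standards would not reveal the overlap, and a final stain could not repair the earlier time course. I cannot tell how large the error would be without knowing the imager's channels, but it could plausibly rival the attachment signal.

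The seeding density seems reasonable. It gives roughly 60,000 cells per square centimetre, which should provide an early signal while leaving room for spreading and growth. Six wells per condition can support a first comparison, although they represent a single culture.

I will run the experiment as planned, but in phenol-red-free medium, making all three glucose concentrations from one dye-free base with the usual bicarbonate and 10% serum. That medium will be used for equilibration, baselines, blanks and the final cell suspension, so that no dye comes in at seeding.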